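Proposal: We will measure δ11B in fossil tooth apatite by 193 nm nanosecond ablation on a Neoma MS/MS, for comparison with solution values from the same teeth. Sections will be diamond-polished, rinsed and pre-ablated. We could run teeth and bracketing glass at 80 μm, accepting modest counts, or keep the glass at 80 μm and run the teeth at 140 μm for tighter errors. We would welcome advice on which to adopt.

Review: Many readers will ask about boron picked up during polishing, but rinsing and pre-ablation should deal with that.

My concern is that the second option changes how the unknown is sampled while leaving its calibrant alone. Normalising one to the other assumes that the apparatus distorts both equally. Once their conditions diverge, part of the distortion can survive, and better counting statistics will merely put a smaller error bar on a displaced value.

Your wider spot would have about three times the area of the one on the glass. With this laser and spectrometer, such an excess pushes carbonate δ11B upward, although plasma-loading models and older machines point downward. Coarser aerosol is a plausible but untested explanation. The evidence is limited and does not cover phosphates, so I can only suspect that your teeth would read heavy. If they did, you might interpret the disagreement with solution values as local alteration of the fossils.

Please adopt the first option, keeping diameters within 10 μm and using one fluence, repetition rate and mode. Do not trim the spot if apatite proves to ablate faster, because on this instrument matching diameter works better than matching mass, even at twice the glass's ablation rate. If the counts are inadequate, widen both beams together and recheck accuracy on an apatite of known composition. I would also budget a session to measure homogeneous apatite in triplicate at 50, 80, 110 and 140 μm against glass at 80 μm. Subtract the 80 μm result from each and plot against the area ratio. If apatite behaves like carbonate, the plot should be flat below one and climb above it.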